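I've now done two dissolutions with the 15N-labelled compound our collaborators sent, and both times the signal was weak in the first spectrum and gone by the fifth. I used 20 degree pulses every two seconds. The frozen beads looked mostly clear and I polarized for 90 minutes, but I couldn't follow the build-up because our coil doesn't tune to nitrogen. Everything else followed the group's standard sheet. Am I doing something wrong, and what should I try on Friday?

Probably not. My best guess is a short nitrogen T1, especially if it carries a hydrogen. Four 20 degree pulses leave 78% of the magnetization, so they cannot explain the disappearance, and fast relaxation would also explain the weak start.

Before Friday, ask your collaborators which nitrogen is labelled and for its T1, then work through these in order.

1. Measure T1 on a concentrated sample in your dissolution buffer. If it is only a few seconds, use D2O, which helps when the nitrogen carries exchangeable hydrogens, and shorten the transfer.
2. Calibrate the 15N pulse on a labelled standard, since an oversized pulse mimics fast decay.
3. If T1 is long, suspect transfer loss. Add 0.1 mM EDTA and use a magnetic carrier. A pyridine-type nitrogen can still relax quickly at low field near neutral pH, so try ordinary water at pH 12 to 13 if it is stable, and neutralize in the magnet. The benefit varies between labs and compounds, so compare with a neutral run.
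4. Check that the sheet's microwave frequency suits 15N, and polarize for three hours, since nitrogen often builds slowly. Add more glassing agent if beads are cloudy.

On Friday, start acquiring before the sample arrives, using 10 degrees every second. Run 15N-choline first if available. A good result points to your compound, while a poor one points to the setup. If T1 stays under about five seconds, ask about a deuterated or differently labelled version.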